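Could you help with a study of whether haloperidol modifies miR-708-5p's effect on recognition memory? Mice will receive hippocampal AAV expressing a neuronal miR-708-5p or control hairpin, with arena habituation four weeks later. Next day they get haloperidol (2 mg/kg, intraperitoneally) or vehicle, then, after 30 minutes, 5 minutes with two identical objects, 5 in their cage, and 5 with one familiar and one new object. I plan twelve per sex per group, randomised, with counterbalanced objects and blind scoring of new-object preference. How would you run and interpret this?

Object recognition depends on a mouse choosing to explore, first to learn the objects and then to show that it remembers them. My first question is therefore whether the treated mice will explore enough. A modest reduction would be tolerable, because preference is a ratio, but 2 mg/kg haloperidol blocks most striatal D2 receptors and is a dose used to induce catalepsy in mice. The effect is well developed by 30 minutes and lasts for hours, covering both of your object sessions.

Expect many treated mice to sit nearly still, with a few seconds of object contact or none. Their preference scores will be erratic or undefined, and they will have had little chance to learn the objects. Both hairpin groups get the drug, but that doesn't rescue the comparison: pushing both to the floor could erase a microRNA difference and look like an interaction. Excluding poor explorers would remove much of the haloperidol arm. Dosing after the sample phase won't help with a five-minute delay either, because the drug would be taking effect during the test.

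Pilot much lower doses in separate mice of both sexes, roughly 0.01 to 0.1 mg/kg, and choose one that leaves distance travelled and object exploration close to vehicle levels. In the main study, keep your randomisation, counterbalancing and blinding, record exploration in both phases, and set a minimum beforehand, such as 10 to 20 seconds per phase. Report exclusions by group and confirm viral expression.

Calculate discrimination as novel minus familiar time, divided by their sum, and check that vehicle-treated controls score above zero. Then test the hairpin-by-drug interaction, with sex in the model.

At 2 mg/kg, the experiment won't give an interpretable memory result. Run it at a dose that preserves exploration, and read an interaction as altered recognition memory only if the groups explored comparably.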